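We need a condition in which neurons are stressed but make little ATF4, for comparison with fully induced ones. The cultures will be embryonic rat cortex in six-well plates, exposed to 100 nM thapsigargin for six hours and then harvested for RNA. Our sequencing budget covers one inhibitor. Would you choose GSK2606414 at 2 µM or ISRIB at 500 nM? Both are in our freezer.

Many people would hesitate over the pancreatic toxicity of PERK inhibitors, but that has no bearing on six hours in a cortical culture.

The choice turns on whether two drugs acting at different steps of a pathway can substitute for each other. They may match on one output and differ on another, and agreement in a cell line doesn't guarantee agreement elsewhere.

GSK2606414 inhibits the kinase PERK, while ISRIB counteracts its product, phosphorylated eIF2α. If the later intervention spares ATF4, you would sequence two ATF4-rich samples and might label its targets as independent of it.

I would take GSK2606414. In your system both drugs can partly restore translation, but ISRIB can leave ATF4 close to fully induced, despite suppressing it in HEK293 cells. This has no established explanation and isn't seen by every lab.

Before sequencing, therefore, blot vehicle, thapsigargin alone, and thapsigargin with each drug for ATF4 and CHOP. Both bands should drop with GSK2606414 and may persist with ISRIB. If so, sequence the GSK2606414 arm and describe it as PERK inhibition, since it changes translation too.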